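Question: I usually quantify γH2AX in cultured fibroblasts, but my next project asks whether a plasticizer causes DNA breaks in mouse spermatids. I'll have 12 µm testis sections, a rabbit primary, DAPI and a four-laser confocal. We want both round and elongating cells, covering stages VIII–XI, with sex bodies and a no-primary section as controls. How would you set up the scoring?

Best answer: Your new cells have an organelle fitted closely over the thing you want to measure. A microscope spreads light across narrow gaps, especially in depth, so off-target staining just outside an object can appear to lie within it.

That organelle is the acrosome. Any label on it could be read as nuclear foci or added intensity, and a compound that merely altered acrosome shape might be declared genotoxic. Both of your controls would pass, because neither tests whether the primary has a second target.

There is a thinly supported suggestion that anti-γH2AX cross-reacts with developing acrosomes. Other labs see nothing of the kind in round spermatids, for unknown reasons, so let your own tissue decide the scoring region.

Include peanut agglutinin at about 5 µg/mL in a well-separated color, and acquire sequential stacks at about 0.3 µm spacing. Survey normal testis stage by stage, without projecting. Wherever γH2AX follows the cap or ridge, use DAPI minus the acrosome mask, dilated to cover measured blur. Elsewhere use all of the DAPI mask.

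For round cells, start by requiring a focus at twice nucleoplasmic background across two planes, and calibrate on untreated and irradiated tissue. Elongating cells have authentic γH2AX at about steps 9–12, so compare their mean background-subtracted intensity step for step.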